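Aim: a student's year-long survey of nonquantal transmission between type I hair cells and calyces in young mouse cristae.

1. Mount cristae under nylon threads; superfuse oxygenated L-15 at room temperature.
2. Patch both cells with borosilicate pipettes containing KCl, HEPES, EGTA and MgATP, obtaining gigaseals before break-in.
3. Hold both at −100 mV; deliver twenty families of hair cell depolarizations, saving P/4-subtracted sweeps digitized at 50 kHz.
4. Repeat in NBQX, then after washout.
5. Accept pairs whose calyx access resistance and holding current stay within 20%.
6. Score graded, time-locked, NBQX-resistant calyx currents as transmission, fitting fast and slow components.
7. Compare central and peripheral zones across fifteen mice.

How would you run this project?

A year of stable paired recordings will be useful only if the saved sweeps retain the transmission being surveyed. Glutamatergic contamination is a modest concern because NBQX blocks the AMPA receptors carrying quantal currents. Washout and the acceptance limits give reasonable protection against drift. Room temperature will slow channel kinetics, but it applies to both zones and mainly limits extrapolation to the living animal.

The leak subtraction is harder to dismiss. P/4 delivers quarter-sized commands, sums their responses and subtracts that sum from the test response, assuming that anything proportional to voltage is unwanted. What would the record look like if the hair cell seal failed partway through twenty families and two solution changes? The resulting leak would be huge but nearly linear, so subtraction would hide it. The pair could still be accepted, since only the calyx is monitored.

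Nor would the response necessarily disappear. An open KCl pipette would sit beside the calyx, and depolarizing commands could push potassium out of it. An immediate electrical effect followed by potassium buildup could give fast and slow components, both graded and NBQX-resistant. If seals fail more often in one zone, that could even become a regional difference.

The project should proceed with raw sweeps saved from both electrodes and a presynaptic acceptance test for every block. Steps of ±10 mV around −100 mV must show membrane capacity transients, and larger steps must evoke nonlinear, voltage-gated currents. Blocks that fail should be excluded, however convincing the calyx trace looks.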